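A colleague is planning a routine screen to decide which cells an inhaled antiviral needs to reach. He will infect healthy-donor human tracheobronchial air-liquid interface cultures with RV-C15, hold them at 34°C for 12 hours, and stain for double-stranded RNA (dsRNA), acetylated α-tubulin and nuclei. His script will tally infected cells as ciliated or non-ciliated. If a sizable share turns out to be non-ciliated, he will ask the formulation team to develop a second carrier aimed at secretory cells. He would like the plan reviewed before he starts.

The usual approach calls a cell non-ciliated when it lacks an apical tubulin tuft, and here that misassigns infected cells. Rhinovirus C replicates in these cultures mainly in cells expressing FOXJ1, the ciliated-lineage transcription factor, and only some of those show a tuft. His script could therefore justify a secretory-cell carrier with cells that belong to the ciliated lineage. The evidence is visual rather than tallied, and other labs' findings are mixed, so his run should also test the pattern.

He should add FOXJ1 to the panel and include matched mocks. Fixation is 15 minutes in 4% paraformaldehyde, followed by 10 minutes in 25 mM ammonium chloride, 15 minutes in 0.2% Triton-X and 10 minutes in 10% serum. The primaries, J2 against dsRNA (IgG2a, 1:1000) and 2A5 against FOXJ1 (IgG1, 1:200), stay on overnight at 4°C. Isotype-specific secondaries follow at 1:200 for 2 hours. The A647-conjugated acetylated α-tubulin antibody 6-11B-1 goes on last at 1:50, and Hoechst completes the stain. He should acquire confocal stacks with 1 µm spacing and inspect orthogonal views so that no cell is credited with its neighbor's nucleus or cilia.

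The essential change is to the script, which must take lineage from FOXJ1 and store tuft status in its own column. He should not label bare cells as damaged, since they could be immature cells that never grew cilia as well as cells whose tubulin has been displaced.

Comparing the two columns for the same infected cells provides the test. If many have tufts but no FOXJ1, he needs a different lineage marker. The expected outcome is that most are FOXJ1-positive, including bare cells his original rule would have missed. On that outcome, he should tell the formulation team to prioritize the ciliated lineage and drop the tuft count as grounds for a second carrier.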